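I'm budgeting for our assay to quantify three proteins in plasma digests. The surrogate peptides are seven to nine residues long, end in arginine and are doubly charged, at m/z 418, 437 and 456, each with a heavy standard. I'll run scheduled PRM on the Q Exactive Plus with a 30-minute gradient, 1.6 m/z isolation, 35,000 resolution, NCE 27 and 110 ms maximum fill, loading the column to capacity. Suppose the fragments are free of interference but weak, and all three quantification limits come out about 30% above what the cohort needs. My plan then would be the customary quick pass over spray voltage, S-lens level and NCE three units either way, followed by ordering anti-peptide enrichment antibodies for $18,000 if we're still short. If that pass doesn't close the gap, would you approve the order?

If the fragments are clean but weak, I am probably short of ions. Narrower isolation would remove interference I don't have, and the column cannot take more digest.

A shortage of fragments need not mean a shortage of peptide, however. Antibodies would supply more precursor, but I could also be wasting the precursor I already have in the collision cell. All three targets are short, doubly charged and close in mass, so one unsuitable energy setting could penalize them together. If the limits scale inversely with fragment yield, recovering 1.3 times as much would be enough.

This tells me that yield is worth measuring, but not that the default is far off. That part has been measured, though the data are limited. On a Q Exactive Plus, arginine-terminated peptides of this size and charge usually yield most at a direct collision energy of 10 to 12, around half the nominal equivalent of NCE 27. Dropping to NCE 24 comes nowhere near it.

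I would therefore not approve the order after the quick pass. I would use the heavy standards to plot fragment area against direct energy, starting at the minimum of 10 and rising by 2 until the signal clearly declines. With each peptide at its best value, I would recheck interference and repeat the plasma dilution curve. Individual sequences vary, so that curve decides whether any of the three still needs an antibody.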